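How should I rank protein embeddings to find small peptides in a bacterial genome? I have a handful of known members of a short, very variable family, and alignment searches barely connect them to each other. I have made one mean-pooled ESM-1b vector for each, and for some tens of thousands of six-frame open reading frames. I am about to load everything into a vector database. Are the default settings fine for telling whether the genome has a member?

Check those defaults, because many tools use cosine or normalize vectors on import. Against a background that large, cosine can keep a real relative out of the top hits, and adding queries will not reliably rescue it. Ignoring vector length is the suspected reason.

Store the vectors untouched and select L1 (Manhattan) distance, the sum of |qᵢ − xᵢ| over all dimensions of query q and candidate x. Lower is better. L2 (Euclidean) is fine too, unless the vectors have been normalized to length one, in which case you get the cosine ranking back.

The evidence comes from microcins, and not everyone sees the same advantage, so test it on your family. Put a known member among a full genome's reading frames, query with the others, and require it to land in the top five. A few hundred decoys are too easy a test.

Then inspect candidates that place first or second for several queries and sit well ahead of the pack. Until your exact setup passes the test, an empty shortlist is no grounds for calling the family absent.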